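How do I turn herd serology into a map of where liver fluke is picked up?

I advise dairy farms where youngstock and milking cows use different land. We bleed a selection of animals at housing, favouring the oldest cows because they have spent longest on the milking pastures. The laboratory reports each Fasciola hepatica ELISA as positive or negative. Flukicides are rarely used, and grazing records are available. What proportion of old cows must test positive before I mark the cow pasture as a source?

Best answer: No proportion settles it. In untreated cattle, a few flukes surviving from heifer grazing can apparently keep many cows seropositive for years. Even a positive majority is compatible with a low-risk cow pasture.

1. Reconstruct each cohort's grazing and treatments, including dry periods.
2. Before turnout, sample second-season youngstock, first-lactation cows and the oldest cows. Request S/P%, which is 100 × corrected sample optical density / corrected positive-control optical density.
3. Plot the values against age, and add coproantigen tests or egg counts for the cows. Modest antibodies that fall with age, with few eggs or none, suggest persistence. Consistently high antibodies in old cows, strong coproantigen results and several shedders suggest reinfection. A faecal positive alone cannot date infection.
4. Follow seronegative animals on the cow pasture. Repeat serology at housing and test faeces in winter or spring. Seroconversion implicates that pasture once other exposures are excluded.

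The age patterns rest on limited field evidence and have no validated cutoff, so let step 4 decide your map. If those animals stay negative, mark the pasture as low risk for that season and recheck after an unusually wet year.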